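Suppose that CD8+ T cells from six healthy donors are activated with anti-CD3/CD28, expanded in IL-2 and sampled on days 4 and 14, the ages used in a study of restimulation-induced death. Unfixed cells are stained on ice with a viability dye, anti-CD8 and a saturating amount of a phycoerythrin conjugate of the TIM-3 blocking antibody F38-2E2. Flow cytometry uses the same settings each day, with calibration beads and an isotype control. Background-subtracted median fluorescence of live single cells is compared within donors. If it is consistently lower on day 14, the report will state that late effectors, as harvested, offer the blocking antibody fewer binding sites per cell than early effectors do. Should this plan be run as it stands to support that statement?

The claim concerns how many sites this antibody can occupy on a harvested cell, so the test is whether fluorescence could fall between days 4 and 14 without that number falling.

Antibody staining ordinarily measures protein abundance on the assumption that the epitope is equally exposed in every sample. That could fail here, because a blocking antibody may compete with bound ligand, and ligand occupancy may change during culture. However, a masked epitope is a site that the harvested cell does not offer. Masking, shedding, internalisation and reduced synthesis are all compatible with the wording, and the stain uses the very clone that the statement concerns.

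Day 4 blasts are also likely to be larger than day 14 cells, so a lower signal need not mean a lower surface density. The claim is per cell, though, which is what the cytometer measures. Accompanying differences in autofluorescence and nonspecific binding are addressed by background subtraction and the isotype control.

Fluorescence must also track available sites in the same way on both days. Saturation keeps antibody supply from limiting the signal, staining on ice suppresses trafficking, and omitting fixation preserves the epitope. Fixed settings and calibration beads cover instrument drift. Gating on live single cells removes sticky dead cells and aggregates, while pairing removes baseline differences between donors.

Finally, fewer sites would not establish less total TIM-3 or a weaker effect of blockade during restimulation, but the report asserts neither.

The measurement therefore matches the claim. The plan should be run as it stands, and a consistently lower day 14 median would support the statement as worded.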